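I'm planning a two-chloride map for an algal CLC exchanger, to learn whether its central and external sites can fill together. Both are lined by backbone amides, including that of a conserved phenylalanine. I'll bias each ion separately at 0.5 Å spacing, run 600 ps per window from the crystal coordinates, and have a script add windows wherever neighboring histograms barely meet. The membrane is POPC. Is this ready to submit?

Most people would ask about gaps between histograms, and your script already deals with those.

I'm more interested in what else must relax during 600 ps. If a binding group is coupled to something that jumps between states only now and then, each window records whichever state it happened to visit. The analysis treats those accidents as equilibrium, and histograms of the coordinate you steered give no warning.

Your phenylalanine is the obvious candidate. In the bacterial exchanger CLC-ec1, the equivalent residue, F357, supports double occupancy in one rotamer but not in the other, and leaving it free in short windows can remove that minimum. I can't say that the algal protein does likewise, but if it does, you could wrongly decide that its two sites never fill together.

A side chain needs no contact with chloride to control your map, provided its backbone does the coordinating. So run some pilot windows at different occupancies and plot the side-chain torsions of all the site-lining residues. If one flips rarely or follows occupancy, submit a full map for each of its rotamers, holding the dihedral just firmly enough to prevent flips, and analyze each set separately. Follow with torsional profiles for the empty pore, each singly occupied site and the doubly occupied pore. Try windows every 10° at 20 kcal/mol/rad², start from each rotamer, and keep sampling until those starts agree.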